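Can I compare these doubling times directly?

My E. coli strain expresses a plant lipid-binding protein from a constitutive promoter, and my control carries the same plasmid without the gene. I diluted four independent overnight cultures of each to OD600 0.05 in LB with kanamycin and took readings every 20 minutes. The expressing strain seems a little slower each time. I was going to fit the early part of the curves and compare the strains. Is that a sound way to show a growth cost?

These curves come from cells that make the protein continuously, so any cost is present throughout exponential growth and appears in the slope of log OD against time. Your planned comparison is the right one.

Early growth can mislead when a tet-inducible plasmid is switched on with anhydrotetracycline at inoculation. That treatment can slow even the empty-vector strain and hide an insert's effect, which is a reason to postpone induction to about OD600 0.5. Your promoter is constitutive and your medium contains no inducer, so that concern does not apply. Use the data you have.

1. Subtract the medium blank and keep readings within your instrument's linear range, correcting for any dilutions.
2. Plot ln(OD600) against time for each culture. Identify the straight stretch after the lag and before growth tails off, using the same OD limits for both strains.
3. Fit a line to each culture separately. Its slope is the growth rate, µ, and the doubling time is ln(2) / µ.
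4. Compare the four construct rates with the four control rates using Welch's t-test, and give the difference with its confidence interval. Each culture counts as one replicate, however many readings it supplied.
5. Express the fractional cost as 1 − (mean construct rate / mean control rate).

Have a quick look at both strains under a microscope, because elongated cells change the relationship between turbidity and cell number. Confirm that the protein is present, too, since continuous expression can favor cells that have stopped making it. If it is attached to a large fusion partner, try a small tag before blaming the plant protein itself.

If those checks are satisfactory and the rates differ, you can report that expressing the construct slows growth in this host and medium.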